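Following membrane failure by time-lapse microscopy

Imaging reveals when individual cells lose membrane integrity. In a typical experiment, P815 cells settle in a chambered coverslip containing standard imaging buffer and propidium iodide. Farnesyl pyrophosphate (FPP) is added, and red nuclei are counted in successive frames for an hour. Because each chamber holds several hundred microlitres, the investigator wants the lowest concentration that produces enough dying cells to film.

A quick titration would probably overstate the lipid required. Standard imaging buffers contain calcium, which is essential for killing but can precipitate FPP. Instead, place washed cells in calcium-free saline with dye and FPP. After 10 minutes, gently mix in CaCl₂ to 2 mM and begin filming. Centre the titration near 10 µg/mL, severalfold below what a calcium-containing buffer usually demands. Since other buffer ingredients may explain part of this advantage, include a saline chamber that receives calcium first. Estimates of tissue potency require calcium throughout.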